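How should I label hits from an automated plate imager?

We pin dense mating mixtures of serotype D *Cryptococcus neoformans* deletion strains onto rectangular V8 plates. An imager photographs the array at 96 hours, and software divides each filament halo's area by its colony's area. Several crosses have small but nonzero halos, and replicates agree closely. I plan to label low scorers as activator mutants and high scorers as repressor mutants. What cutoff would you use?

Any cutoff could put a repressor on your activator list. Halo area is a late measurement of a dense spot's edge, just like a fringe scored by eye. A derepressed cross can send out filaments by roughly 8 hours and have an undersized halo days afterward. Its response may simply wind down sooner, though that explanation is unproven.

Label those hits "reduced halo" for now, and retest them as follows.

1. Prepare microscope slides with a thin coat of V8 agar.
2. Combine equal numbers of the two partners. Try a dilution series to find a density at which interior cells are apart and wild type still filaments, then use it for every strain.
3. Apply each sample at one end and tilt it along the slide. Spread the parents individually too, because derepressed strains of either mating type can filament alone.
4. Keep the slides damp at 26°C under the same lighting, with conventional spots beside them.
5. Image at approximately 8–9, 18 and 44 hours. Wild type should show little or nothing in the first images. These times are for illuminated slides, so recalibrate for darkness or different strains.
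6. Use 100–200× views of the sparse interior for your main score, which is filament count divided by cell or microcolony count. Compare fields of similar density, and store edge values separately.

The decision rests on onset and that interior score. A deletion that starts earlier and scores higher identifies a repressor, however small its halo. One that starts later and scores lower supports an activator. Basidium timing can stay unchanged, so do not use it to break ties.

Support for this reversal comes mostly from images of one regulator with many effects, and other groups' findings are inconsistent. Check your own calls by looking for the opposite effect on overexpression and for agreement in pheromone transcripts at 0, 3, 6, 9, 12 and 24 hours.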